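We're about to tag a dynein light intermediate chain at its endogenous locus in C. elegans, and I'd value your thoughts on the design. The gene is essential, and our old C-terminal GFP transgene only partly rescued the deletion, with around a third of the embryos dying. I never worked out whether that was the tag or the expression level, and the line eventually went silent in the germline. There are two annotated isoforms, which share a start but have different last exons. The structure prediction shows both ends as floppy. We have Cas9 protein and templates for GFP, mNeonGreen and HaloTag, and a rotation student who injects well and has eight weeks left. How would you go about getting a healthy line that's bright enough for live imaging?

I'd put mNeonGreen at the N terminus, directly after the shared start codon, with a flexible linker of 10 to 15 residues. That labels both isoforms and spares the C-terminal tail, which looks floppy but contains a conserved helix that binds cargo adaptors. Your old transgene could have failed through the tag, weak germline expression or a missing isoform, and this design addresses all three.

Use a worm-optimized tag with introns, ideally one already known to express in the germline. GFP is just as good a choice if only that template qualifies, or if you want nanobody tools later. HaloTag is better for single molecules, but dye delivery complicates routine embryo imaging.

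Choose a guide cutting within about 10 bases of the insertion, and block recutting with silent changes. Amplify the donor with 35-base homology arms, then melt and cool it before adding it to the mix, which improves insertion. Use roughly 250 ng/µl Cas9 preassembled with guide, 25 ng/µl donor and 40 ng/µl rol-6 marker. Inject 20 to 30 adults and screen about 100 F1s by PCR from the plates with the most rollers, including nonrollers.

Allow two weeks for reagents, three for injections and sequenced homozygotes, and three for outcrossing twice and validation. Freeze two independent lines. Compare brood size and hatching with N2 at 20 and 25 °C, aiming for over 95% hatching, and film pronuclear migration and spindle positioning. The tag over your deletion is a sensitive test for partial function.

Since time is short, I'd inject a C-terminal version in parallel, on the isoform best expressed in embryos. If both ends cause trouble, try the small split GFP fragment in a strain expressing its partner in the germline, accepting a dimmer signal.

Judge brightness on a spinning disk before discarding anything. Much of dynein is cytoplasmic, and a perfectly usable line can look blank under the dissecting scope.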